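Checks with a common weakness can be unanimous and wrong. Today's reading was on Western blots, where antibodies pick out a protein as a band. Antibodies from several suppliers can all favour the wrong band, probably because they recognise overlapping regions and stick to the same bystander. It takes different evidence, such as depleting the real protein, to expose them.

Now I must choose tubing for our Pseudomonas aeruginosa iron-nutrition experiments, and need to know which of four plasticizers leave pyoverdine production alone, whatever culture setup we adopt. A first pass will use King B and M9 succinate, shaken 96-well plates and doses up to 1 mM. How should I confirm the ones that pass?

My two media are like those suppliers: different labels, with the same well underneath. Wells may run short of oxygen and hold down control pyoverdine, hiding any inhibition. I could then approve tubing that disturbs our later experiments.

The oxygen explanation is unproven, but plasticizers that look inert in plates in both media can lower pyoverdine in flasks. So I'll retest every pass in M9 succinate, 5 mL per 50 mL flask at 180 rpm, at the highest dose that spares growth. Plates go alongside, with solvent controls and three biological replicates in each format. I'll accept a compound only if both confidence intervals exclude a meaningful change in pyoverdine per unit density.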